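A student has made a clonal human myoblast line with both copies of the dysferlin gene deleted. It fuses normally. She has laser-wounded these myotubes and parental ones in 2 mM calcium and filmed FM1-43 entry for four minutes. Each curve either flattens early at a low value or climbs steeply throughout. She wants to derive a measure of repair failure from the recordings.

Start from the source of the signal. Dye enters an open wound and lights up internal membranes, so before saturation, the slope roughly follows the leak. Sealing therefore gives a plateau, and failure gives a continuing rise.

Now suppose cells retained varying amounts of a repair protein, as is likely after partial knockdown. Intermediate leaks would follow, and about half the curves could defy classification. You would then need to map cells on gridded glass and count those missing an hour later. With annexins, you would also add the shRNA after differentiation began if depletion blocked fusion.

Here both gene copies are deleted, so there is no residual dysferlin to vary, and the curves take just two shapes. The ordinary measure follows:

Failure fraction = cells with large continuing rises / all wounded cells.

Calculate this for each line in each independent experiment, and compare the lines. Findings on ambiguous traces differ among laboratories and may not transfer, so verify your two categories against parental cells wounded with and without calcium.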